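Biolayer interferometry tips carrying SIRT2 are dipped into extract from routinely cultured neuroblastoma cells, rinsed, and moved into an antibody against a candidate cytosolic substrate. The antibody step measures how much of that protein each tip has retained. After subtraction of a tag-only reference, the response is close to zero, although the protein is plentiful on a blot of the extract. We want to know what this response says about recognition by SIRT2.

Let T be total prey concentration and f its acylated fraction, with dissociation constants Ks for acylated prey and Kp for deacylated prey. At low occupancy,

response ∝ T[f/Ks + (1 − f)/Kp].

If product binds negligibly, response/T ∝ f/Ks. The blot measures only T, so cellular deacylation can erase the response by lowering f, however tightly substrate binds.

Inhibitor at lysis merely preserves f. To raise it, expose living cells to nicotinamide, initially 10 mM for 24 hours. Compare response/T with that of matched untreated cultures, adding no NAD⁺. This reasoning has little direct testing, so verify increased acylation by immunoprecipitating the prey.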